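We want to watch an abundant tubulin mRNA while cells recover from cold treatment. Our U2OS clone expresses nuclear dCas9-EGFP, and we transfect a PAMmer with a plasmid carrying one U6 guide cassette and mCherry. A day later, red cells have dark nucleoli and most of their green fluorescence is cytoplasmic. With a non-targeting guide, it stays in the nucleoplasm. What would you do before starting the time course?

Check colocalization with tubulin smFISH first, because even strong relocation does not prove that you are seeing the right RNA. Fix cells at your usual imaging time and compare the two patterns within the cytoplasm, processing the non-targeting control alongside them.

Keep your present plasmid. A single cassette becomes a problem when dCas9 outstrips the guide available to load it, as can happen in CMV-driven lines. The signs are bright nucleoli and little cytoplasmic labeling, and they would justify three to six cassettes and less protein. Your nucleoli are dark and most of the fluorescence already leaves the nucleus, so guide supply is adequate in this clone.

Next, make sure that a mismatch near the PAM reduces the signal and that labeling does not alter the amount of tubulin RNA or protein. Then run the recovery series with fixed acquisition settings and a dish kept warm throughout. Record the background-subtracted cytoplasmic-to-nuclear ratio in roughly 100 red cells per condition beforehand, so you know that the dishes started with comparable labeling.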